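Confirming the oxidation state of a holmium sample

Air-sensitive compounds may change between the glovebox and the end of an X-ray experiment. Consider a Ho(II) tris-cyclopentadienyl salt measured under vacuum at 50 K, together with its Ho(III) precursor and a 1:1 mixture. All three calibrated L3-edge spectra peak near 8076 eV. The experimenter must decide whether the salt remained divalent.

Compare the second derivatives of the normalized spectra, using one energy grid and the same minimal smoothing. Peak positions discriminate poorly because the extra electron enters 5d and lowers the peak by only about 0.5 eV. The precursor, however, has a shoulder that gives a separate minimum near 8073 eV, and reduction erases it. Judge the salt predominantly divalent when this minimum is missing from its curve yet visible, at similar noise, in the precursor and more faintly in the mixture. This is a qualitative test of integrity and does not establish purity.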